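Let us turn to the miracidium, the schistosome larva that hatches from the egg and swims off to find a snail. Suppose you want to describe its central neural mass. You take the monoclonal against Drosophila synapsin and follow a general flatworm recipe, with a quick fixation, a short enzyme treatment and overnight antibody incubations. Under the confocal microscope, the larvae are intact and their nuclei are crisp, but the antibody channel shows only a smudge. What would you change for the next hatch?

Many of you would digest for longer to let more antibody in. But a protease can also cut the protein you hope to detect. In cercariae, Proteinase K impairs synapsin staining, probably by destroying the epitope. Even a few minutes often removes tubulin labeling from nerves while flame cells go on shining. A dark nervous system therefore need not mean that the antibody was kept out.

The change that matters is to drop the enzyme, and the procedure used for cercariae also works in miracidia. Fix for two hours in 4% formaldehyde. Rinse in PBS with 0.3% Triton X-100, then permeabilize for twenty minutes in 1% SDS in PBS, at room temperature so that the SDS stays dissolved. Rinse, block, and give the primary and secondary one night each at 4 °C, washing for over two hours between them.

This advice rests on qualitative evidence, and we do not know how much the fixation and the SDS each contribute. For adults or another synapsin antibody, stain digested and undigested samples together and check for yourselves.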